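A quick reader of a Western blot labels a membrane protein's strong upper band "glycosylated" and dismisses the faint lower one. But heating in the detergent SDS can create that upper band by clumping the protein. Preparation has depleted the real form and supplied a convincing substitute.

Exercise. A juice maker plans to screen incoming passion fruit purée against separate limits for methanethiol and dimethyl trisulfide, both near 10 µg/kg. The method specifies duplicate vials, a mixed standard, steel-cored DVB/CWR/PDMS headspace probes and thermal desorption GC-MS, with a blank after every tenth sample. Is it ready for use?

Solution. Not yet. It assumes that an unstable compound is collected unchanged, although any reaction would move signal to a related form. Methanethiol corresponds to the lower band, trisulfide to the upper, and oxidation on steel, tentatively, to heating in SDS. Lots could wrongly pass for thiol or fail for trisulfide.

Even with a carbon coating, steel-cored probes can miss methanethiol and may boost polysulfide peaks. Evidence across laboratories is mixed, so spike the thiol alone at 10 µg/kg and follow both peaks, since a mixed standard conceals conversion. Alongside, test a thin-film SPME device with one glass-jacketed PDMS bar, held in the same still headspace for 150 minutes at 40 °C and desorbed together. Adopt the pair if it recovers the thiol without adding trisulfide.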